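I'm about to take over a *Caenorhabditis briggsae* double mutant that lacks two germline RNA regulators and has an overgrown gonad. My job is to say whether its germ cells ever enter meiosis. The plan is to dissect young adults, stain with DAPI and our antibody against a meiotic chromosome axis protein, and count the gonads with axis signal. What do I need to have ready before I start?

An axis stain reports one protein, and germ cells can enter meiosis without showing it. That happens in at least one *C. elegans* mutant. I don't know whether it applies to mine, so I need a way to check before a blank gonad goes into the "blocked" column.

I'll stain wild type alongside, and add an antibody that shows nucleoplasmic REC-8 in this species. Starting at the distal tip, I'll look for a place where that signal drops and the nuclei turn into crescents. If the axis stain, REC-8 and DAPI agree, that panel will do. If wild type has no axis signal either, my staining needs fixing.

If only the mutant is blank, despite falling REC-8 and crescents, I'll confirm antibody penetration and stain for an independent entry marker. Phosphorylated SUN-1 is my first choice, once it works in wild-type *briggsae*. A positive zone means entry. Without one, I'll hold off and try another marker.

I'll write "blocked" only where nucleoplasmic REC-8 persists throughout and both meiotic morphology and marker staining are absent.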